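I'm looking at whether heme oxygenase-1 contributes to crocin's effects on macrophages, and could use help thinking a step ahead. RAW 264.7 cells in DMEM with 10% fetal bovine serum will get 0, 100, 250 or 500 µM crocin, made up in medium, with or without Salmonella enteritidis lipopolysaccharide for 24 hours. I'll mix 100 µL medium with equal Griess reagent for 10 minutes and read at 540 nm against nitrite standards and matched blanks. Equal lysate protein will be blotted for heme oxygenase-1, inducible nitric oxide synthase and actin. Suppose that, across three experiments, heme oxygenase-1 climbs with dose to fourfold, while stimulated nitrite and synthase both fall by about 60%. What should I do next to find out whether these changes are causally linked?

Let's draw two routes: crocin induces heme oxygenase-1, which suppresses the synthase, or crocin changes both independently. Either fits our dose response.

Could injury mimic this? Cell loss alone would need to approach 60%, which should be conspicuous, and it wouldn't explain less synthase per equal protein with steady actin. Subtler toxicity is possible but less likely, and we can follow viability in the next experiment. Crocin's colour is also a small concern, since it absorbs mainly near 440 nm, we have matched blanks, and the blot agrees independently.

Our next step is therefore to knock down heme oxygenase-1 with two separate siRNAs against a non-targeting control, confirming that crocin no longer induces it appreciably. We then cross each with crocin and lipopolysaccharide, measuring nitrite, synthase and viable cell number. We compare crocin's percentage suppression within each background, because knockdown may itself alter the stimulated response. If the 60% suppression shrinks substantially, heme oxygenase-1 contributes, and reversal by tin protoporphyrin would implicate its enzymatic activity. If suppression survives effective knockdown, we favour parallel effects.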